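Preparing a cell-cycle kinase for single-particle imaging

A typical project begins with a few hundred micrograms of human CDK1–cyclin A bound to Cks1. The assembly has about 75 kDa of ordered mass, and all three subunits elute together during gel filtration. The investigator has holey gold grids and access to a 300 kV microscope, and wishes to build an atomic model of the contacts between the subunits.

Cryo-EM images record molecules trapped in a thin film, whose surfaces they encounter repeatedly before freezing. Small CDK–cyclin assemblies can emerge almost uniformly oriented, probably because one face adheres to the air–water interface. Even a pure sample in excellent ice then yields a smeared map. Stage tilt restores only part of the missing information, and detergents commonly raise protein requirements severalfold.

Orientation is therefore best addressed in the first freezing session. Dilute the assembly to about 0.4 mg/mL and, on ice, add a cryo-EM additive peptide to 200 µM. A suitable one has 21 residues, five of them lysines, and resembles the amino terminus of cyclin B1. Freeze an untreated aliquot alongside it, since the evidence is narrow and the best dose is unknown.

Before the main collection, process at least 500 movies per condition through 3D refinement and compare angular coverage and directional resolution. Accept only grids giving varied views and unstreaked density. With a large dataset, such grids can support maps near 2.3 Å. Inspect substrate grooves for bound additive when modelling.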